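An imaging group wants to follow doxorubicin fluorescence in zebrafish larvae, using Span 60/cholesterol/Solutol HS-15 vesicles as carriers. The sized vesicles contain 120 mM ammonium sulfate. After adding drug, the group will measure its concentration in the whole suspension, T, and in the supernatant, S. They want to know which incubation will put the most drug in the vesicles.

The usual choice is 60 °C in PBS, which assumes that the membrane needs heat and keeps its gradient when hot. Neither seems true here.

Only uncharged doxorubicin crosses readily, and its fraction is f ≈ 1/(1 + 10^(8.2 − pH)). When uncharged concentrations equalize, the ratio of dissolved drug inside to outside is f(outside)/f(inside).

Accumulation therefore requires a small denominator, meaning an acidic core. Heat apparently dissipates that acidity, while entry already occurs without warming. Hence, load at room temperature.

The numerator rises from about 0.14 at pH 7.4 to 0.86 at pH 9. Hence, exchange freshly into 0.1 M Tris, pH 9.0, which in practice roughly doubles entrapment. Combine nine volumes with one of 1 mg/mL drug in saline, leave dark for about an hour, and pellet cold.

Because S represents free drug, percent entrapment is 100 × (1 − S/T). This also counts gradient-independent uptake and precipitate, so run Tris-filled vesicles and drug alone as controls. The mechanism remains unproven, so confirm the choice by splitting a batch between both temperatures.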